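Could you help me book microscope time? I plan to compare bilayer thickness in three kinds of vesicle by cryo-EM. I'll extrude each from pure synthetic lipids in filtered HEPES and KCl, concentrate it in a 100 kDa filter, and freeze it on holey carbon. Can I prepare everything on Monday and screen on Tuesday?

You'll be concentrating a suspension and imaging it directly, so I first asked what else might be in it. Anything retained alongside the particles ends up in the same ice. Vesicles captured from sonicated cells can image poorly even after thorough washing, probably because leftover proteins, protease and fragments raise the background. For those, I'd allow time to collect the void peak from a sizing column.

That explanation needs a source of debris, and yours are made from pure lipid and buffer, with no cells or enzyme involved. Keep your schedule. Extrude, concentrate and freeze on Monday, trying a few blot times for each composition, and choose the best ice on Tuesday.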